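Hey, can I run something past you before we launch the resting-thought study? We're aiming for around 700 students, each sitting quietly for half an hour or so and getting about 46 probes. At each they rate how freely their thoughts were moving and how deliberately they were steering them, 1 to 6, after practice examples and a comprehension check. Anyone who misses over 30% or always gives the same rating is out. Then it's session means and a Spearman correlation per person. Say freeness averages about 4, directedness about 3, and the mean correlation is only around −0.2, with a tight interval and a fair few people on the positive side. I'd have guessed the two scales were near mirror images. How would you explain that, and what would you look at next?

Let's follow one thought to the final number. A student recalls the moment before the probe and turns it into two integers, losing some detail. We then rank those within that student, leaving stable scale-use differences behind. Means of 4 and 3 happen to sum to 7, as mirrored scales would, but say nothing about whether the ratings move together.

Could noise and coarse ratings have hidden a mirror relationship? To shrink a true −0.8 to −0.2, we would need within-person reliabilities of only about 0.25 on both scales. At an illustrative 0.6, the underlying correlation is roughly −0.33. Some attenuation is likely, but with practice, a comprehension check and unvarying responders removed, that much is a stretch.

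Next we combine moments across half an hour, so fatigue could enter. If it raises freeness and lowers steering, it makes the correlation more negative. To conceal mirroring, it would have to push both ratings the same way strongly enough to rival all their other variation. Modest drift could nudge the means, but is unlikely to do that.

Finally we average across people. Each correlation from 46 probes has a sampling error of roughly 0.15, so about one student in ten would come out positive even if everyone's true value were −0.2. Our tight interval describes the average, and individual signs remain uncertain.

The likeliest explanation is that freeness and directedness are distinct qualities with a mild tendency to oppose each other. We can deliberately brainstorm while ranging freely, or get stuck on a worry without steering at all. I'd launch, then look at how often those both-high and both-low moments occur. We can fit a multilevel model including probe number, test whether slopes vary beyond sampling noise, and check whether the positive people stay positive in both halves of the session.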